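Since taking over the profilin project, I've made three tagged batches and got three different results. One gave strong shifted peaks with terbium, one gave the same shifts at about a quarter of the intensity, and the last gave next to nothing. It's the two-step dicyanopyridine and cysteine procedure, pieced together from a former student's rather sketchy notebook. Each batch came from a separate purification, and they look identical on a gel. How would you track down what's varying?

Identical shifts suggest the same complex is forming in varying amounts. My best bet is incomplete tagging, so run intact mass spectra on all three batches.

- Unmodified protein suggests oxidised cysteine or leftover DTT consuming the reagent. Reduce freshly, desalt and tag immediately.
- An extra 127 or 231 Da means incomplete condensation. Low salt or dilute cysteine can stall this step, so check whether either varied between batches. Repeat with fresh 0.5 M cysteine and 300 mM NaCl, adjusted to pH 7.5 after dissolving.
- An extra 335 Da means the tag is complete, so suspect metal loading. Desalt into HEPES to remove EDTA or phosphate, remeasure the protein concentration and titrate in terbium to about 0.6 equivalents.

If mass spectrometry means waiting, add terbium to the middling sample in 0.2 equivalent steps, stopping if peaks broaden. Growing shifted peaks would show it was short of metal. Next time, save an aliquot after each step.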